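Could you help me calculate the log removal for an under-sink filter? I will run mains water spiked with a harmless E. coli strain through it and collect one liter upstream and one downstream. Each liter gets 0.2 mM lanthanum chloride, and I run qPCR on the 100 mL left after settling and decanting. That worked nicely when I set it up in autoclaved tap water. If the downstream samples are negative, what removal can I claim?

You cannot claim a figure until you know your detection limit in that water. Without autoclaving, lanthanum may enrich nothing, so negatives could flatter the filter. Add 1.68 g of sodium bicarbonate per liter (20 mM) first, then the lanthanum. This greatly improves capture, whereas shifting pH between 7 and 9 does not. Since the gain varies by species, measure recovery of your own strain in unautoclaved upstream and downstream water against a directly extracted spike, including low levels. Then report removal as greater than log₁₀(upstream concentration / downstream detection limit), with both corrected for recovery.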